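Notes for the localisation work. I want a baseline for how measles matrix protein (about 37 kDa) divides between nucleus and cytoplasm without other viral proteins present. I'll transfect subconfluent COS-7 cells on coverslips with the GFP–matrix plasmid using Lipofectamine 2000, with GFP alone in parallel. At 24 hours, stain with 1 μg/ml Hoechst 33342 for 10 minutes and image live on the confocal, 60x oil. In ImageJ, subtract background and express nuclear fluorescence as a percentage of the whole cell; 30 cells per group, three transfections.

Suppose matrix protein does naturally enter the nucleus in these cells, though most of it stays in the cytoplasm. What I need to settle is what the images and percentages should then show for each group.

The first thing to consider is whether the tag changes the distribution. GFP alone is about 27 kDa and passes readily through nuclear pores, whereas your fusion is about 64 kDa and will diffuse through much more slowly. To hide nuclear entry, though, the tag would have to block it almost completely over many hours of expression. The pore has no sharp cutoff at this size, and import through a signal or binding partner handles much larger cargo. The tag may shift the percentage, but complete exclusion is unlikely.

The opposite risk is that cleaved GFP, or cytoplasmic light from above and below the nucleus, supplies a false nuclear signal. A confocal section through the middle of the nucleus keeps the optical contribution small. Free GFP would have to be a substantial part of the total to dominate, and nothing here suggests that. An anti-GFP blot would check it. Imaging live also avoids redistribution during fixation, and ten minutes of Hoechst should not disturb things.

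You should therefore see GFP alone spread diffusely through both compartments, with the nucleus as bright as the cytoplasm or somewhat brighter. Because the nucleus occupies only part of the cell, that gives roughly 25–45% of the integrated fluorescence in a single section. GFP–matrix should be mainly cytoplasmic, possibly with puncta or membrane-associated signal, and show a dimmer nuclear signal that is clearly above background. Its nuclear share should be lower, perhaps 10–25%. Both ranges are rough and depend on cell spreading and the plane you choose.

Use integrated intensity from unsaturated images for the percentage, and choose the plane consistently. The result will be a reasonable baseline for the tagged protein, with a real minority in the nucleus and GFP alone showing what free equilibration looks like.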